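When does the right size mean the right molecule? The protein LC3B moves faster on a gel once attached to lipid, so people measure the fast band as product. But in purified reactions, a soluble intermediate can run in the same place, and attachment is overestimated.

Even exact mass can mislead. Peptides released from the wall of Clostridioides difficile can lack their first alanine, though nobody knows which enzyme removes it. A trimmed four-residue peptide weighs precisely what an untrimmed three-residue one does, and you must fragment it to learn which you have.

In each case two species give one number, and we credit the species we were expecting.

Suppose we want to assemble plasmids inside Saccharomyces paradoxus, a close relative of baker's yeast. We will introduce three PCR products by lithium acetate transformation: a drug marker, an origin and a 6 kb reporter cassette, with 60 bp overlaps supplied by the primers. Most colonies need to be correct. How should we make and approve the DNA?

Approving it by length would again rest identity on one number. A cassette missing an overlap would hide in the band as the LC3B intermediate does. Like the peptide, it would differ at an end, so that is where we must look. Otherwise we could overcount usable cassette and collect colonies carrying only marker and origin.

In baker's yeast, incomplete ends on a long, high-fidelity product can probably limit assembly more than point mutations. The evidence is narrow, and for this relative it's a suspicion. To check, purify and dilute each fragment, then re-amplify with 20-nucleotide primers matching its outermost bases. The original long primers would simply rebuild the ends. Run a blank and, if possible, a correct plasmid. Where the plasmid amplifies and the fragment fails, switch polymerase, even to a less faithful one. Try PrimeSTAR GXL, and repeat the test.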